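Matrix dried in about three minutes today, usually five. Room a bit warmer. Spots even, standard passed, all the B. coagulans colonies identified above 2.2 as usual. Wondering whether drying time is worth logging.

No, it isn't worth logging routinely. Matrix dries faster in a warmer room, and three minutes instead of five is ordinary variation. Even spots, a passing standard and your usual scores above 2.2 show that the preparation worked.

Just keep the matrix tube capped between uses on warm days, since the solvent evaporates there too. If spots ever turn patchy or scores drift down, try a fresh aliquot and note the room temperature and humidity then.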